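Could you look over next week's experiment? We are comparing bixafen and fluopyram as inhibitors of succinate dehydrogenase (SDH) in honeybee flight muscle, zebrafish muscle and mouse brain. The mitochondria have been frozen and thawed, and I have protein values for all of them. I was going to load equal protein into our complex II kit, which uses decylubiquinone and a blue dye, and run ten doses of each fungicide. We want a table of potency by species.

Keep added quinone out of the reaction, and measure succinate:cytochrome c reductase in place of the kit. Both fungicides compete with quinone, so the kit would understate their potency, and not necessarily by the same factor in each animal. The membranes carry enough quinone of their own.

1. Prepare 10 mM phosphate, pH 7.8, containing 0.1 mM EDTA, 10 mM succinate, 0.3 mM cyanide and 3 µM rotenone. Antimycin would block the signal, so omit it.

2. Load by uninhibited SDH activity. Equal protein from these tissues can contain quite different activities, which would itself move your IC50s.

3. Incubate with succinate first and fungicide second, giving every tube identical DMSO. Spread the doses from nanomolar to a few hundred micromolar, solubility allowing, since hundredfold species differences are possible.

4. Add 45 µM oxidized cytochrome c and measure the slope at 550 nm. Deduct the slope obtained with 15 mM malonate. Fit v/v0 = 1/(1 + ([I]/IC50)^h), taking v0 from the vehicle and letting h describe steepness.

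5. Repeat all six curves using 20 mM glycerol-3-phosphate as the substrate, again without quinone. This tests the shared path through complex III while avoiding SDH. When SDH is responsible, expect this IC50 to be much higher, usually more than ten times.

6. Wherever that route slows, assay its dehydrogenase separately, plus antimycin-sensitive decylubiquinol:cytochrome c reductase. Treat the second value as approximate because it requires added quinol. Watch bixafen in the bees especially. If a control IC50 lands close to the succinate one, report that complexes II and III may both contribute.

7. Confirm competition by supplementing a partly inhibited reaction and a vehicle reaction with 80 µM decylubiquinone. Inhibition should ease, although how far is uncertain for SDH.

Label your table as pathway IC50s under these conditions. Toxicity also involves uptake and metabolism. For a Ki, or where complex III is faulty or the more sensitive target, you will need a defined quinone titration.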